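A hasty observer might call a rat's chin numb because the animal, busy eating, ignores every filament in a series designed for paws. That series stops at 15 g, while chin thresholds during feeding often lie higher. Stiffer filaments bring out the withdrawal.

A cell line can be misjudged too. The antibody MEM154 identifies the V variant of a receptor on donor natural killer cells. Engineered cells carrying V may barely stain, probably because they display much less receptor, and get assigned the other variant.

In both cases, a test suited to strong responders makes a difference of degree look like one of kind.

**Exercise**

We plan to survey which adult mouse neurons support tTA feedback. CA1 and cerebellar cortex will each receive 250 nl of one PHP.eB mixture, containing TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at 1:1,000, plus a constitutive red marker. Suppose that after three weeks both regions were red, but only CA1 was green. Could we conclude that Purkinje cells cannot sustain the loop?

**Solution**

The survey applies a single input, suited to one target, to both, so it cannot distinguish inability from a higher threshold. CA1 stands for the paw or the donor cells, and the driver for the filament's force. Red fluorescence proves infection, but leaky Flpe must still start the loop, which probably happens less readily in Purkinje cells. The conclusion would wrongly deny them a capacity that they have. As with the chin, and unlike the receptor, which needs sequencing, a stronger input is the answer.

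Purkinje cells label sparsely at about 1:30, against 1:10,000–1:1,000 for CA1. Test them at 1:10, 1:30 and 1:100, with a driver-free control. Fix the amplifier at 60%, because activation varies nonlinearly with genomes per cell, and report the green fraction of red cells at each ratio.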